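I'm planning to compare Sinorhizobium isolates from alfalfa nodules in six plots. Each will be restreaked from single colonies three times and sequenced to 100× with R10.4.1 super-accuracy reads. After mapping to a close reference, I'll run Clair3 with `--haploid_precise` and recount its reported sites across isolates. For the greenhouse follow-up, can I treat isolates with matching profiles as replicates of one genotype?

Most people would worry about mixed nodules, but your restreaking deals with that.

My concern is that a pass-or-fail step decides what ever gets counted. Such steps remove real cases that don't fit the expected picture. When gut bacteria are sorted by a sugar-binding protein, for example, excluding species unseen in the input loses rare but real binders.

Your equivalent is a SNP that never receives a homozygous label. It would miss the recount altogether, and different genotypes would become "replicates".

In Enterobacterales, `--haploid_precise` silently removes well-supported SNPs that Clair3 calls heterozygous for unexplained reasons, yet keeping all heterozygous calls is less accurate still. To see whether your species suffers too, run BCFtools on the same alignments and look up its extra sites in a Clair3 run without the option. Recount both callers' sites in every isolate, including uniquely mapped repeats at normal depth, and use N unless both strands give a clear majority. Assign replicates only after validating a subset against Illumina and checking apparent matches with polished assemblies.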